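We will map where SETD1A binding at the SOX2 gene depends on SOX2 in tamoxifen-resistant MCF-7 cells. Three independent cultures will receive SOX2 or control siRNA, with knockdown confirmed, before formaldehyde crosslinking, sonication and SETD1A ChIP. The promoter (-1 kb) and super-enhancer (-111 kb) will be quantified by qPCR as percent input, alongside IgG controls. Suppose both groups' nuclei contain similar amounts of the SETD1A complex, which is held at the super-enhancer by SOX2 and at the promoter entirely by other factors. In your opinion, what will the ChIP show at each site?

Let's draw the two sites about 110 kb apart. Sonication gives us fragments of roughly 200 to 500 bp, so the separation is hundreds of fragment lengths and ordinary spillover along the DNA is negligible.

We might worry that losing SOX2 lowers SETD1A abundance, which would weaken both signals and mimic lost recruitment. But both groups have similar amounts of nuclear complex, so that does not apply. Any complex released from this enhancer amounts to a few molecules against a pool of probably thousands, too little to push promoter binding up.

Next we should consider looping. Formaldehyde could link enhancer-bound SETD1A to promoter DNA, making part of the promoter signal depend on SOX2. That requires the sites to be touching during fixation and an extra protein bridge to form and survive sonication. As a rough illustration, if 10 to 20% of alleles are in contact and 10 to 30% of those are captured, we borrow only about 1 to 6% of the enhancer's signal. To distort the promoter substantially, we would need a very stable contact or enhancer occupancy around ten times higher, and nothing here suggests either.

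Finally, knockdown is incomplete. SOX2 protein turns over in hours, so a usual two or three days allows good depletion, but its strongest sites may stay partly occupied. An 80% fall in protein could therefore give a smaller fall in binding.

We should expect SETD1A percent input to drop clearly at the -111 kb super-enhancer, toward IgG but probably not all the way. At the -1 kb promoter, it should stay enriched above IgG and close to the control siRNA level. That pattern would correctly show SOX2-dependent recruitment at the enhancer and SOX2-independent recruitment at the promoter.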